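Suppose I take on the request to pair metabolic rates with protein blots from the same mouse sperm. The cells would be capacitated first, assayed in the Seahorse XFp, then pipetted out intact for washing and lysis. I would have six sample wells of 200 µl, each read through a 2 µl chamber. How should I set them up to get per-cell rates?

Easy recovery favours a suspension, yet the reading comes from one tiny compartment. Anything free to spread through a vessel leaves only a proportionate trace in such a compartment.

Thus I would blot nearly all the sperm but measure one in a hundred at a time. At the customary million per well, the signal could be too feeble to pair with anything, and gluing the cells down would hamper their retrieval.

Fortunately, mouse sperm give stable respiration and acidification unattached, at about 8 × 10⁶ per well. Mixing renews the oxygen even in so thick a suspension. I'll use uncoated wells, with a two-minute mix and one-minute pause before each three-minute reading, and inspect the oxygen trace for full recovery. Before harvesting, I must mix each well and reserve 10 µl for counting. That concentration, multiplied by 2 µl, gives the number to divide each rate by.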